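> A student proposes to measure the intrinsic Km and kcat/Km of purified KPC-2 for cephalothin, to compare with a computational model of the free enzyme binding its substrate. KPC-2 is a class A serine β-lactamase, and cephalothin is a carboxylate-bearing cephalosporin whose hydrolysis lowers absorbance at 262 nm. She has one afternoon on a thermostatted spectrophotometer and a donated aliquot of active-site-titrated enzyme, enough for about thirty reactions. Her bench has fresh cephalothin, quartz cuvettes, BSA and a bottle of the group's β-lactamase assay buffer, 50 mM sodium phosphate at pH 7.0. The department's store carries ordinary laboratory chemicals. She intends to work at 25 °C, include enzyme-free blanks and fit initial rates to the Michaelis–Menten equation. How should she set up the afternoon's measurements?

Thirty reactions is plenty for one saturation curve, so what could make a good curve give the wrong constants? Enzyme sticking to surfaces would lower the apparent activity, but she has BSA for her dilutions. Spontaneous hydrolysis is covered by the blanks, and the active enzyme concentration is known. Cephalothin absorbs strongly, which limits her top concentration, but that is an ordinary matter of staying within the instrument's linear range.

The word that stops me is intrinsic. Her model describes free enzyme, whereas her cuvette would contain 50 mM phosphate. I know that class A β-lactamases hold the substrate's carboxylate in a polar pocket that can also accommodate small oxyanions. Phosphate would outnumber cephalothin by hundreds or thousands to one, so even weak binding could matter. Competition would raise Km and lower kcat/Km while leaving a perfect hyperbola. I don't know its strength here, but neither blanks nor replicates would reveal it.

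Could she just switch to HEPES or MOPS? Their sulfonates might occupy the same pocket, so she could exchange one unknown for another. Simply diluting the phosphate would reduce the problem without showing how much remains. Varying it would measure the effect, and because substrate is so dilute and she needs only early rates, 5 mM should still hold the pH.

I would have her use 5, 20 and 50 mM phosphate, each adjusted to pH 7.0 and matched in ionic strength with sodium chloride. Chloride may itself interact weakly, so the result will refer to that salt background. Three reactions can establish the enzyme dose and rough Km. Eight substrate concentrations spanning Km in each buffer take another twenty-four, interleaved at 25 °C with her blanks, leaving three for repeats.

She should fit the curves together. If apparent Km rises linearly with phosphate while kcat holds steady, she should extrapolate to zero phosphate for both reported constants. If nothing shifts, she can pool the data. I think competition is likely enough to justify spending the afternoon on this phosphate series.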